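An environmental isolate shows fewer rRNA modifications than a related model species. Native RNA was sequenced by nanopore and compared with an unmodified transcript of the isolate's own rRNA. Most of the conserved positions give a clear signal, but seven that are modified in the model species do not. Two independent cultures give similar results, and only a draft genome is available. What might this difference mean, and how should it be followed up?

The seven sites are best treated as undetected for now. Some may really be absent, but nanopore sequencing often misses base methylations such as m5C and m6A, and replicate cultures would share that blind spot.

First check the alignment, coverage and expected chemistry at each site. The same modification can be visible at one position and missed at another, and which sites show up can vary between labs. To check yours, run the model species against its own unmodified transcript, processed identically. Sites that also disappear there reflect the method.

For the rest, look for the responsible enzymes, searching raw reads as well as contigs because draft assemblies can miss genes. A missing gene in an intact neighbourhood supports true loss, especially if one enzyme explains several sites. An intact gene suggests partial or condition-dependent modification, so try another growth phase.

Confirm promising sites by oligonucleotide mass spectrometry or a suitable chemical assay before proposing adaptation.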